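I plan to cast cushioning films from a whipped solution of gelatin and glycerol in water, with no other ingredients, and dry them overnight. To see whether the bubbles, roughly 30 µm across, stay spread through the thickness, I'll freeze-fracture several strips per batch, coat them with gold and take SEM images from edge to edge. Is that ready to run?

Using a fracture to rule out layers can be risky, because the image mainly shows relief and may not distinguish two adjoining solids. That is probably why protein films with wax can look unlayered despite having wax-rich zones at both faces.

For that to happen, though, there must be a second solid to mistake for the matrix. Your dispersed phase is air. A bubble leaves a hollow, which is exactly what relief imaging detects. Bubbles that gather at the top will appear as a porous band, and a region that loses them will look dense.

Go ahead as planned. Keep track of which edge was uppermost, and compare the pore fraction in the top, middle and bottom of each strip.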